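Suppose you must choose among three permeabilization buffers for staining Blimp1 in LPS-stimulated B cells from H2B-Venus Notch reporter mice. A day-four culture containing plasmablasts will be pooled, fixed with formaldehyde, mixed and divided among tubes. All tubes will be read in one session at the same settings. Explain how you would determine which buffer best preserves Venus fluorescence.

Model answer: Day-to-day instrument variation is excluded by the single session.

Attributing dimness to a treatment is risky when samples contain differentiating cells, since cell state may affect the label too. Indeed, B cells further toward the plasma cell fate are more often Venus-low at equal division number. To confound this comparison, however, the tubes would have to start with different cells or develop differently. Aliquots of one fixed suspension have the same composition and cannot divide or differentiate.

A direct comparison is therefore valid. Treat replicate tubes with each buffer, leaving one set in saline. Gate single cells consistently, subtract background, and express median Venus as a percentage of the saline value. Choose the buffer that retains most while still permitting Blimp1 staining.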